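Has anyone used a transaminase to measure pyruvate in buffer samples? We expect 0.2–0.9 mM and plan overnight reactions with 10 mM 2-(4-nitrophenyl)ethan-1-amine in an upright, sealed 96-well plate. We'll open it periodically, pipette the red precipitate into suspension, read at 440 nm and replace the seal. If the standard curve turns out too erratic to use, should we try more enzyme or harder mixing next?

Both ideas leave you shining light through a slurry. With any insoluble product, the detector responds to particle size and position as well as quantity, so equal amounts can give unequal readings even when the chemistry is perfect.

Here the deaminated donor reacts with spare donor to make an opaque red suspension. Your pyruvate estimates could err either way, and any solid on a discarded seal is lost signal. More enzyme would only make the same suspension sooner, and you might abandon a reaction that works.

Try turning the plate over. This product happens to deposit on adhesive as a see-through colored layer, which is quantitative up to 1.0 mM in 200 µL reactions. That covers your samples.

Press optically clear adhesive PCR film tightly over every well, take a baseline, and shake film side down at 600 rpm and 37 °C. Give quadruplicate samples and 0.1–1.0 mM standards about 24 hours to finish, checking for leaks and linearity with your film. Whenever you want a reading, set the plate upright and average nine positions per well through the attached film. Then invert it again without resuspending or resealing.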